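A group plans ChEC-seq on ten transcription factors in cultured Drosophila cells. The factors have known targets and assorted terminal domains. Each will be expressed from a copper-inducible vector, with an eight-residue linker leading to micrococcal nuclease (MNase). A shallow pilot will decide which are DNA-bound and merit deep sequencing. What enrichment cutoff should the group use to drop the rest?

A cutoff presumes that every true positive produces some signal. If the signal depends on an additional process, some will score at background, where no threshold can rescue them. Geneticists who count DNA repair by colony growth lose positives this way, since some correctly repaired yeast mutants fail on selective plates for reasons still unexplained.

The additional process here is cutting by a tethered enzyme. With budding yeast factors, eight residues can prevent it, probably because certain termini stand too far from DNA. If fly proteins behave similarly, the pilot would reject factors for their shape.

The constructs must therefore be settled before the cutoff. Put about 33 residues, including 3×FLAG, between factor and MNase in the common vector, and compare lengths at known targets. Cuts seen only with the longer linker would expose a false negative. Shortening need not improve precision, and orientation is better approached by changing the tagged end. Base enrichment and orientation on roughly 30 seconds of digestion, confirming that timing in these cells, and exclude late, poor-motif peaks until they are independently validated.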